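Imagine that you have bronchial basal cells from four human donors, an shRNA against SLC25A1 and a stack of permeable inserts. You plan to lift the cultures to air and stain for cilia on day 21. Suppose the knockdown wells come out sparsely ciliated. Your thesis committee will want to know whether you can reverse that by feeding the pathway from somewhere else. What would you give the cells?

I suspect many of you wrote down acetate, with extra ACSS2 to convert it to acetyl-CoA. The biochemistry does its job, in that ACSS2 raises the basal cells' total acetyl-CoA. But give your knockdown cultures that enzyme plus acetate and they make even fewer ciliated cells. Separate pools of acetyl-CoA are one possible explanation, though that is still a hypothesis. Remember that a metabolite can go up while the outcome gets worse.

Now ask what the carrier normally delivers. It delivers citrate. Can you just pour some in? These cells make almost no SLC13A5, the protein that lets citrate through the plasma membrane, so you express that too.

For each of your four donors, set up knockdown wells with empty vector, with SLC13A5, and with SLC13A5 plus citrate, next to the scramble wells. Make sure that citrate really increases inside the cells. On day 21, measure ciliated area and FOXJ1 mRNA. The transporter by itself does nothing for the defect, while transporter and citrate repair some of it. That is the experiment to take to your committee.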